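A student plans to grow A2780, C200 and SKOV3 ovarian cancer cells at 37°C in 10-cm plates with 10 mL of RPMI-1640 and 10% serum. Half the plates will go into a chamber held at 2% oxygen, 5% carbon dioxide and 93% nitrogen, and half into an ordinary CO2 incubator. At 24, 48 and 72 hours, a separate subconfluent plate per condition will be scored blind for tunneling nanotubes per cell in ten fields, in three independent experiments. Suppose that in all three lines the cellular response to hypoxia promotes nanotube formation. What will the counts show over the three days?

All three lines should show more nanotubes per cell at 2% oxygen than in the ordinary incubator. The difference may be modest at 24 hours and will probably be clearer at 48 and 72 hours, although its size and any plateau may vary by line.

The prediction depends on 2% oxygen being low enough to trigger a hypoxic response, and it should be. An ordinary incubator supplies roughly 18–19%, whereas HIF-1α typically accumulates below about 5%. The medium is only about 2 mm deep, so it should equilibrate within a few hours, well before the first count, and respiration lowers oxygen at the cell layer further. Using a separate plate at each time also means that scored cells have not been reoxygenated by earlier counting sessions.

Both groups share the same medium, temperature and carbon dioxide, and scoring subconfluent plates per cell accounts for differences in cell number. The higher counts can therefore reasonably be attributed to hypoxia.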